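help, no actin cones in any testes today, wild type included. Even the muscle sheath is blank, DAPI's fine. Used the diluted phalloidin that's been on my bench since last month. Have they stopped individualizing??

Almost certainly not. Your phalloidin has most likely gone off. The muscle sheath is full of F-actin and should stain whatever the spermatids are doing, so a blank sheath in wild type means the stain failed. A month diluted at room temperature, probably in the light, is enough to do that.

Make a fresh dilution from the freezer stock and try a few wild type testes. Fix for 20 minutes in 4% methanol-free formaldehyde, wash in PBS with 0.1% Triton, and stain for 30 to 60 minutes in the dark at your usual dilution, typically around 100 to 200 nM. You can probably rescue today's samples too: float off the coverslips in PBS, wash out the mountant and restain.

If the sheath is still blank, put an old slide that worked on the microscope to check the laser and filters for that channel. If that looks fine, make sure no methanol got into the fixation, since it ruins phalloidin binding, and then borrow another lab's stock.

Keep the stock dark at minus 20 in small aliquots, and dilute only what you need that day.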